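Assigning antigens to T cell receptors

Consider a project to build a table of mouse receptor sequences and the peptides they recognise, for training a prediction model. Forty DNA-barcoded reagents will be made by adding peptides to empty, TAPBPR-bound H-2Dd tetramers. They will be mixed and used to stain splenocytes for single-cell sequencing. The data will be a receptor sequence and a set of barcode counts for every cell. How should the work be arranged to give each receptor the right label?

A label is only right if each tetramer stains well and carries the peptide its barcode names. Both depend on preparation.

The obvious approach, an hour with peptide and a thorough wash, leaves TAPBPR on H-2Dd tetramers even when the peptide has high affinity. Half-maximal staining then requires some two and a half times as much reagent as after overnight loading, so genuine binders could be labelled negative. The evidence covers a single peptide, and timing for others is not established, so every library member should be checked.

After attaching barcodes, incubate overnight at 4 °C with a tenfold molar excess of peptide. Block spare streptavidin sites with a tenfold molar excess of biotin for an hour at room temperature. Wash the specificities individually, using 1,000 volumes of PBS on 100 kDa spin filters.

Next, examine the retained material by SDS-PAGE alongside a no-peptide control. The TAPBPR band must disappear. This demonstrates bulk removal of chaperone and is only indirect evidence of loading. A persistent band calls for checking the wash and the peptide's binding, and keeps that member out of the pool.

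Titrate on cognate T cells with refolded and irrelevant-peptide tetramers for comparison. Properly loaded H-2Dd tetramers still need nearly threefold more reagent than refolded ones for half-maximal staining, but both stain the same population at 1 µg/mL.

Finally, test for exchange, which would make barcodes name the wrong peptide. Residual TAPBPR is known to swap peptides on human HLA-A*02:01 tetramers. For H-2Dd, a clean gel cannot exclude this, since the chaperone is catalytic and binds the loaded molecule. Give a washed sample a different high-affinity peptide and confirm that T cells specific for it remain unstained.

Build the pool, and the training table, only from reagents with no detectable TAPBPR or exchange.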